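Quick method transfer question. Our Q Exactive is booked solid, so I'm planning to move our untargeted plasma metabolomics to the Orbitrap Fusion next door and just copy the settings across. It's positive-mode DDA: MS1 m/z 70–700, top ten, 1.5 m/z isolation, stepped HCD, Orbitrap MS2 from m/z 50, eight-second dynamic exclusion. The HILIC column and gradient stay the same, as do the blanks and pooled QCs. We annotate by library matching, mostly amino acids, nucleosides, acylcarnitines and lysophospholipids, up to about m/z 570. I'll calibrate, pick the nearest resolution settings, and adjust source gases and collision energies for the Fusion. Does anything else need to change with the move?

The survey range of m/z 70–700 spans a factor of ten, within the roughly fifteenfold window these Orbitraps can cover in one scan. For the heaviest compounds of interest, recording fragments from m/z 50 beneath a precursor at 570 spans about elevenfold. On paper that passes, and nothing in your settings would lead one to expect otherwise. There is, however, a problem found only by experiment, with little data behind it so far. On a Fusion, Orbitrap-detected HCD fragments above roughly five times the first mass can be poorly detected. A start at 50 can weaken ions above about 250, including the heavy fragments of your lysophospholipids and longer acylcarnitines. Laboratories' results are mixed, so check whether it happens next door.

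Before tuning collision energies, run an amino acid, a long-chain acylcarnitine and a lysophospholipid with first masses of 50, 70, 85 and 100, holding energy and ion filling constant. Compare the absolute intensities of the heavy fragments and surviving precursor. Any that recover as the start rises were being lost to the scan range.

Transfer the method with the lowest first mass that preserves the ions you need, keeping 50 if nothing changes. Where the loss occurs, 85 is an empirical compromise. It sacrifices amino acid fragments at 70, 72 and 84, so in that case add a scan from 50 for the small precursors.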